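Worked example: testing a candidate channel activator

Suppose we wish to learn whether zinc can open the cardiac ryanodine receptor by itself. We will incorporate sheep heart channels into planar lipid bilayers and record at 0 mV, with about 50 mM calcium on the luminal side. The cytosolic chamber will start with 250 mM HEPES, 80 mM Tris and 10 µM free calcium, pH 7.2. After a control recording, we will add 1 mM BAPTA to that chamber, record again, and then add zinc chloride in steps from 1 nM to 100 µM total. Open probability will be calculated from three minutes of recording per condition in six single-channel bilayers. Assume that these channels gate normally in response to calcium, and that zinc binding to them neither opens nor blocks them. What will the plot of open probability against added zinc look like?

The cardiac ryanodine receptor opens when calcium binds to its cytosolic face. Activation begins at roughly a few hundred nanomolar and is substantial at 10 µM, so the control recording will show clear openings. BAPTA removes this stimulus by binding calcium with a dissociation constant of roughly 200 nM.

With about 10 µM calcium and 1 mM BAPTA, nearly all the calcium is bound and about 990 µM of the chelator remains unoccupied. We can estimate what is left:

Free calcium ≈ 200 nM × 10/990 ≈ 2 nM.

At that level, the channels are almost always closed. The high luminal calcium does little to open them by itself, and very little crosses the bilayer while they stay shut.

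BAPTA binds zinc more tightly than calcium, so we should ask whether added zinc could release enough calcium to reopen the channels. That would require zinc to use up most of the spare chelator. Our largest addition, 100 µM, occupies only about a tenth of it, leaving 890 µM:

Free calcium ≈ 200 nM × 10/890 ≈ 2.2 nM.

This rise of about 11% leaves calcium roughly a hundredfold below the level at which activation begins. Even if the dissociation constant or total calcium were several times higher than we assumed, the outcome would be the same. Displacement would become important only as total zinc approached 1 mM.

Since zinc itself neither opens nor blocks these channels, nothing in the titration supplies an activating signal. Open probability will drop from its control value to nearly zero when BAPTA is added, and **the plot will remain flat and close to zero from 1 nM to 100 µM added zinc**. The six bilayers may show occasional brief openings, but their frequency will have no trend with dose.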